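Unchanged RNA in two brain regions might suggest that the mouse line Ucp1-CreERT2, used to delete genes in brown fat, spares the brain. Yet a fluorescent reporter reveals activity in a few cells of the choroid plexus, which those samples miss.

Likewise, a staining rule for ovarian granulosa cells, Foxl2 present and Sox9 absent, also admits a separate supporting-like population in sex-reversing mouse gonads. Both labels seem exclusive until someone looks further.

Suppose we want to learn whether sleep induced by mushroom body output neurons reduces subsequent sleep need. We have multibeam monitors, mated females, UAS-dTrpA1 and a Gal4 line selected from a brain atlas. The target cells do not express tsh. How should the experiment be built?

Here too, a partly surveyed label defines the population, so unseen members could have their effects assigned to it. Our unsampled organ is the ventral nerve cord. For one central complex driver, brain cells induce sleep but cord cells probably cause the later decrease. If that applies here, which is untested, we would mistake two separate effects for homeostasis. Imaging alone cannot show which cells change behaviour, so proceed as follows.

1. Prepare activation crosses with and without the cord repressor tsh-Gal80, plus parental controls for each.
2. Image GFP at identical settings. Gal80 should remove cord signal and spare the target.
3. Record baseline at 22°C, 24 hours at 29°C and a full recovery day.
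4. Correct for baseline and controls, then test Gal80's effect on each phase separately.
5. If induction stays comparable and the decrease disappears, do not call it rebound. If both survive, record homeostasis as possible but unproven.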